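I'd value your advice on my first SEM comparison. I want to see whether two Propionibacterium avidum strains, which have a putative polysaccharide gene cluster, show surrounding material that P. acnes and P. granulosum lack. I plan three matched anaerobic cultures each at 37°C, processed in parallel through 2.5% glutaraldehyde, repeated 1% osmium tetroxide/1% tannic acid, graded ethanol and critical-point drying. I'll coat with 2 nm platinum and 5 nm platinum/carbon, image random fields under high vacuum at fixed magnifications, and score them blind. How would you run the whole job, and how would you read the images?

Conventional SEM shows a fixed, dried, coated version of the cell surface. Glutaraldehyde crosslinks proteins, osmium and tannic acid stabilise the surface and add conductivity, and critical-point drying avoids damage from surface tension. A polysaccharide layer is mostly water, so it shrinks during dehydration and usually appears as strands or mesh.

Could the vacuum itself create such material? The cells are already dry and coated when they enter it, so there is essentially nothing left to boil off or draw out. All three species also experience the same vacuum. It wouldn't explain a mesh that repeatedly surrounds P. avidum while the others stay bare, so I'd go ahead as planned.

I'd grow the three independent cultures of each strain in one batch of medium and harvest at the same growth phase. Settle similar cell densities on poly-L-lysine coverslips, rinse gently in buffer and fix, avoiding vortexing or hard spins that strip loose material. Wash thoroughly between osmium and tannic acid steps to prevent precipitates, and keep samples submerged throughout the ethanol series. Include every strain in each drying and coating run.

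Then code the stubs and take perhaps ten random fields per culture at each of two magnifications, say 5,000 and 25,000 times, at around 2 to 5 kV. Define a positive beforehand, such as strands or sheets extending from cells, and score the fraction of cells or clusters that qualify. Treat the culture as your replicate.

If both P. avidum strains show that material across their cultures while the other species are largely smooth, I'd conclude that they produce an extracellular structure the others lack under these conditions. That would fit the gene cluster, though the images don't identify its chemistry. If all look alike, you have no visible difference under this growth condition.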